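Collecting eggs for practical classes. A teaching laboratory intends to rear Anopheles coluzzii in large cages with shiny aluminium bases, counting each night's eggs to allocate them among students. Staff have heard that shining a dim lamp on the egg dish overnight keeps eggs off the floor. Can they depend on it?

Try it before depending on it. Without a lamp, laboratory Anopheles gambiae in such cages often deposit eggs on the floor, where dish counts miss them. Lighting the dish is a practical way to collect, but its advantage is not well pinned down, and your species might respond otherwise. Inspect freshly cleaned floors after two dark collections, and change nothing if they are nearly bare. If eggs are there, alternate lamp and no lamp, with the dish unmoved and floors recleaned, counting both locations. Adopt all-night lighting if it puts a greater proportion in the dish.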